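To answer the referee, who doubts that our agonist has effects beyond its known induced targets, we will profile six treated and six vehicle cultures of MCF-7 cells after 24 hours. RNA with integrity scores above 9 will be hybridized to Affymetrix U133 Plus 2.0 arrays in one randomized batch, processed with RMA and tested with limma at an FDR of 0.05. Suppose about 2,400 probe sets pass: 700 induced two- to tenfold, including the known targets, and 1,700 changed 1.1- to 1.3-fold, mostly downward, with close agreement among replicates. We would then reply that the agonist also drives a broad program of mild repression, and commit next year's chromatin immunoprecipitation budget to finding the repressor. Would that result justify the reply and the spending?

With intact RNA, one randomized batch and six cultures per group, we have little reason to blame degradation, batch or chance. An FDR of 0.05 suggests roughly 120 false calls, far short of 1,700. But those safeguards do not cover a bias that follows treatment itself.

So let's follow a transcript whose copies per cell never change. In treated cells it shares the sample with hundreds of strongly induced messages, and because we hybridize a fixed amount of labeled material, its share can fall. RMA then forces every array to have the same intensity distribution. As induced probes climb past our transcript's probes, those lose rank and are assigned lower values. This happens in every treated replicate, so limma can find a small, consistent, highly significant decrease.

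Could 700 probe sets out of roughly 54,000 matter enough? If we assume a typical induction of fourfold, they gain 1,400 log2 units in total, while 1,700 decreases of about 1.2-fold amount to only 450. Spread evenly, the compensation would be under 2%, but it should concentrate at the intensities the induced probes cross, where well-measured genes pass most easily. It could therefore explain much of the pattern. Real mild repression, including competition for coactivators or slower growth over 24 hours, remains possible, but even that need not involve a dedicated repressor.

We can be confident that this result alone justifies neither the claim nor the spending, though we have not shown that the decreases are artifacts. We should answer the referee with the strongly induced genes that lie outside the known targets, and hold the budget. Meanwhile, we can renormalize the existing files with the induced probe sets excluded from the fit, and, if the decreases persist, test several by well-replicated digital PCR in fresh cultures with spike-ins added per cell.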